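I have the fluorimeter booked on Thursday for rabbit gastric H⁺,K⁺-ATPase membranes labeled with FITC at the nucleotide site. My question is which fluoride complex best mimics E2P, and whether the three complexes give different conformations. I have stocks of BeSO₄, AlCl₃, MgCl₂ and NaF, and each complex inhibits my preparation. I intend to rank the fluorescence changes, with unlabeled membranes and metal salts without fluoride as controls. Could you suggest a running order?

The most important change is to take aluminum fluoride out of the ranking. At 1 mM AlCl₃ with 4 mM NaF, it causes heavy, apparently nonspecific FITC quenching. Real responses are under a tenth of baseline, so the artifact could easily pass for a distinctive conformation. Neither planned control contains both dye and complex, and the enzyme will be inhibited whether or not the optical signal is meaningful.

1. Stir about 7 µg/mL labeled membranes in potassium-free buffer containing 1 mM MgCl₂ at pH 7.0 and 37 °C. Record a baseline with excitation at 495 nm and emission at 515 nm.
2. Make true E2P with 5 mM MgCl₂ and 5 mM phosphate. Expect a rise of roughly 8%, half complete in about 20 seconds.
3. Give a fresh sample 1 mM BeSO₄ and 4 mM NaF, following your beryllium handling rules. Expect a similar rise within seconds.
4. Give another 5 mM MgCl₂ and 10 mM NaF. Expect a comparable fall with a half-time a little over a minute, and record at least seven half-times.
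5. Correct for dilution and drift, calculate 100 × (plateau − baseline)/baseline, and compare sign and size with E2P.
6. Compare each half-time with that of inhibition or phosphorylation. Agreement within about twofold supports a binding signal. Measure activity with p-nitrophenyl phosphate, since FITC blocks ATP binding.
7. Try every complete mixture on free dye and denatured labeled membranes, checking for acidification. Any response means interference.

Pursue the aluminum state through structural work or radiolabeled antagonist binding. How it quenches is unproven, and a lower dose is acceptable only if it fully inhibits and passes step 7. Subtraction is unreliable because free and attached dye may behave differently.

A rise fits shielding of the dye by the actuator domain, while a fall fits separation of the actuator and nucleotide domains. Neither reveals whether the luminal gate is open.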